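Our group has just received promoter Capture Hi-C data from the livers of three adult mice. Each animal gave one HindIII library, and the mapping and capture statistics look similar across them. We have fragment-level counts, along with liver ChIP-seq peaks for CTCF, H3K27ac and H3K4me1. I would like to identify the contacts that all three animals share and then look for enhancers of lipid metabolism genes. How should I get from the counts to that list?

Plan to match calls by proximity. Each library captures only a thin sample of ligation products, so a loop present in every mouse often peaks on different fragments. An exact three-way intersection would lose it.

1. Discard trans contacts, which are too sparse, and bait-to-bait contacts, which double capture inflates.
2. Call each mouse separately with ChiCMaxima. Smooth each bait's counts within 1.5 Mb by loess with span 0.05, and locate maxima in sliding windows of about 20 covered fragments. Window size is the most influential calling setting, so also try 50, which gives fewer, better-supported calls but favors short distances.
3. Retain maxima whose smoothed signal exceeds exp(mean(ln count)), calculated over that bait's covered fragments in the same 30 kb distance bin.
4. For each pair of mice, plot the distance from every call to the nearest call for the same bait in the other animal. Set your tolerance from these plots, beginning at 20 kb.
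5. Keep calls supported within the tolerance in all three mice. Give both exact and tolerant agreement, and state the denominator.
6. Overlay quantile-normalized, smoothed profiles to see whether unmatched calls lie on shared peaks. For each ChIP-seq target, divide the fraction of called other ends overlapping a peak by the corresponding fraction of all mappable non-bait fragments. This enrichment is indirect evidence of accuracy.

Even when two of three replicates suffice, exact agreement runs from under 10% for ChiCMaxima to about half for GOTHiC, and the higher rate need not mean better loops. Labs disagree about whether ChiCMaxima or CHiCAGO reproduces better, so test both under identical matching rules. For a final CHiCAGO list, run the replicates jointly.

Consult both callers at your lipid genes, since each misses plausible loops. Local maxima carry no significance score, and a 20 kb match cannot single out an enhancer.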